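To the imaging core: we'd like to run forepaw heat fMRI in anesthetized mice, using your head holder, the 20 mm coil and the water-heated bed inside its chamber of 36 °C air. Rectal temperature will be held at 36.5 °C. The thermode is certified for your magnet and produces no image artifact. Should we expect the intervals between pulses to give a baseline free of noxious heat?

Thermode interference is what most users fear, but yours is artifact-free.

Your plan does resemble a troublesome one, in which an object is heated through a small contact and monitored only at its center. The contact then overheats in proportion to the heat it must replace. For a mouse on a conventional cradle in cooler air, that can mean 44–47 °C under the belly despite a back near 35 °C, which would put noxious input into every rest interval.

All of that requires a substantial heat deficit, however, and your mouse will be surrounded by air at 36 °C. It will lose little heat, so the bed has little to supply. Expect both belly and back to sit close to core temperature, well below the 40–42 °C at which heat nociceptors begin firing. Run the session as written, regulate by the rectal probe, and use the intervals as your baseline.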